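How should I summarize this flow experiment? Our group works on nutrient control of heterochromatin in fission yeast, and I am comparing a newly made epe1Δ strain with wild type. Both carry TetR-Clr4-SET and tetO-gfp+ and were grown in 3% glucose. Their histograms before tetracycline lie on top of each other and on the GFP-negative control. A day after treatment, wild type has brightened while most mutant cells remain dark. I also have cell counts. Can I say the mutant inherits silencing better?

Yes, provided the difference holds at equal numbers of doublings, which your counts will tell you.

This readout becomes hard to interpret when cultures enter the experiment unequally silenced. That can happen if you lower Epe1 indirectly with git3Δ or low glucose, both of which have been seen to weaken this reporter's silencing before release. A late off fraction then reflects the starting defect as well as any memory, and normalizing cannot separate them.

Your pretreatment histograms coincide with each other and with the nonfluorescent control. Both strains therefore began comparably silenced, as expected for a direct epe1 deletion in ordinary glucose, and the standard analysis applies.

Set one off gate, for example at the 99th percentile of the GFP-negative cells, and keep it fixed. For each replicate, calculate retention as the final off fraction divided by the initial off fraction. Calculate doublings as log2 of the fold increase in cell number, allowing for dilutions. Plot retention against both time and doublings, and report higher retention in epe1Δ as better inheritance. You don't need to sort cells beforehand.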